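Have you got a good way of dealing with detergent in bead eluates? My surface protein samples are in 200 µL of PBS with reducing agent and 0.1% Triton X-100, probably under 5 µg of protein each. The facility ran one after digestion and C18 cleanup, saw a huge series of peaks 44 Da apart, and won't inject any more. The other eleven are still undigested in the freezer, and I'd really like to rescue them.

Yes, I'd use SP3 bead cleanup, and your eleven samples should be recoverable. The 44 Da ladder fits Triton, which C18 concentrates along with peptides, so it is best removed before digestion.

Alkylate first, with iodoacetamide in excess over your reducing agent's thiols. In a 2 mL low-binding tube, add about 100 to 200 µg of carboxylated magnetic beads, then ethanol to 80%, roughly 800 µL. Mix for 10 minutes, collect on a magnet and wash four times with 80% ethanol. Move the beads to a fresh tube during the last wash, since Triton clings to plastic. Digest overnight at 37 °C in 30 to 50 µL of 50 mM ammonium bicarbonate with about 0.2 µg of trypsin.

S-Trap micro columns are a good alternative if the facility already uses them, though you'll need to add SDS and load in several spins. Acetone precipitation is cheaper, but an invisible pellet is easily lost at this scale. Skip dialysis and spin filters, which retain Triton micelles.

Before committing real samples, process 2 µg of BSA in the same buffer and ask the facility to check recovery and the ladder. If it persists, extract the digest with water-saturated ethyl acetate, which may also rescue any remainder of the first sample. Next time, leave detergent out of the final washes and elution.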